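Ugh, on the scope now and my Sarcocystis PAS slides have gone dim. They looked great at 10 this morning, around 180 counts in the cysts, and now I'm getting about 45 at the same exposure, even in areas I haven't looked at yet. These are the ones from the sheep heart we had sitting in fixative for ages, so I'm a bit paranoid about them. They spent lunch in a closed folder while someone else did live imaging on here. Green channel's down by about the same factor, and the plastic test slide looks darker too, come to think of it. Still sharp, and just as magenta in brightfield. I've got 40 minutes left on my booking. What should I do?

Your slides are almost certainly fine. The plastic slide dimmed too, so the likely culprit is a setting left over from the live imaging.

Put the plastic slide on and check these in order, watching the counts:

1. Look for reduced lamp or LED power, a neutral density filter, or a partly closed fluorescence aperture diaphragm. Live imagers routinely cut the excitation, and an ND4 (25% transmission) would turn 180 into exactly 45.
2. Compare camera gain, binning and bit depth with this morning's metadata. Going from 2×2 to 1×1 binning can also cost fourfold. Skip this if it's dim through the eyepieces too.
3. Make sure the port selector sends all the light to the camera, with the usual cube and no DIC analyzer or extra magnification in the path.

Then reimage a cyst from this morning. If it's near 180, carry on.

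If you're still stuck after ten minutes, message the previous user and facility manager, since the lamp or light guide may need attention. Meanwhile, image your priority cysts at four times the exposure, plus a blank field and the plastic slide. Those will do for morphology, but retake any intensity comparisons in one session. The slides will keep in the dark.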